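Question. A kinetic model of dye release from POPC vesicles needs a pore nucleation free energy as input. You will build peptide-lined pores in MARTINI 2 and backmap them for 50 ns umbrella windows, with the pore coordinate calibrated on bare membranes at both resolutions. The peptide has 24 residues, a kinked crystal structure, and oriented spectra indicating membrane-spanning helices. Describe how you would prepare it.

Model answer. The coordinate might mean different things at the two resolutions, but the calibration addresses that. More important is that a single early decision will feed every window. Internal checks cannot measure uncertainty from something that they never change, so an estimate can look much firmer than it is. Plankton feeding modes inferred from RNA illustrate this: resampling reads cannot reveal that another reference database would reverse the call, probably through gaps in coverage.

Here the decision is the secondary-structure assignment. Copying the kink as a turn removes helical restraints and can produce long-lived U-shaped peptides. These survive backmapping and stabilize the pore less, so an apparently converged cost can be tens of kJ/mol too high. Since rates depend exponentially on barriers, the model could predict far too little release.

I would assign all 24 residues as helical, following the evidence for the pore-bound state and leaving any bending to the atomistic stage. I would hold the initial defect for 5 µs, equilibrate each window for 500 ns, and make three independent preparations. As the effect isn't found consistently across laboratories, I would count spanning and U-shaped peptides before and after backmapping. If affordable, a hinged preparation would provide a separate input to test the kinetic model's sensitivity.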